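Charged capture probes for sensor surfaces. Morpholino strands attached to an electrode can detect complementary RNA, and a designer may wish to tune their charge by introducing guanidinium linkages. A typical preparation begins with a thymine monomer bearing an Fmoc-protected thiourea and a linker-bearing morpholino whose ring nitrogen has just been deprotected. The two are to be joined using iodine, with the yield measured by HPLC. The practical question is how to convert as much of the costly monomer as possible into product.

The choice of base matters most. Combine the amine and iodine in dry dichloromethane, add N-ethylmorpholine, and introduce the thiourea last. Do not skimp on this base: 10–20 equivalents is a reasonable first trial, because an ample excess improves coupling while preserving Fmoc. Avoid tetramethylpiperidine, the customary base for primary amines. When the partner is secondary, even this hindered amine intercepts the carbodiimide formed from the thiourea, and the resulting adducts are the chief impurities. N-ethylmorpholine has no NH and gives no stable adduct. Test any unfamiliar partner on a small scale first.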